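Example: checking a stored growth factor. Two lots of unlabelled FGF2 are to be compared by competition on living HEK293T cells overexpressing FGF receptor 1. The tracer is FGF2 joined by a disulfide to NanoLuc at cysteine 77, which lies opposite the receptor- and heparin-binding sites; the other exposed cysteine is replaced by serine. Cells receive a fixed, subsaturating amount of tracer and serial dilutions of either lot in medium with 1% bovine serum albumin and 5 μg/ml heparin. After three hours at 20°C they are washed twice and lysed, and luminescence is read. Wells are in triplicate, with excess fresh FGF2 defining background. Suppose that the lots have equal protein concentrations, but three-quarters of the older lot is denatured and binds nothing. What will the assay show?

We can start with what competition assays were built around: a radioiodinated ligand with a tiny label, which stays intact and binds reversibly without being appreciably depleted. Does our tracer behave enough like that?

NanoLuc is about 19 kDa, comparable to FGF2 itself, so obstruction is a fair concern. But we have attached it opposite both binding surfaces and removed the other exposed cysteine. Even if it weakened binding severalfold, we would be using the same tracer against both lots. For each, the IC50 is approximately the competitor's Ki multiplied by one plus the tracer concentration over its Kd, and that factor cancels in the ratio. Obstruction would have to nearly abolish specific signal to spoil the comparison, which is unlikely with this attachment site.

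Next, a conventional label stays attached, whereas our disulfide could be reduced inside cells. During binding, though, it is in medium with no added reductant, and 20°C slows uptake. Cleavage after lysis is harmless because we only need to count the retained luciferase. Any modest loss beforehand affects both curves alike.

Finally, the classical analysis assumes one class of sites, while FGF2 also binds abundant cell-surface heparan sulfate. The soluble heparin suppresses that binding and supports receptor binding. At 5 μg/ml we have roughly 0.3 μM chains, well above the likely nanomolar midpoint of competition. Since the denatured protein binds nothing, it takes up neither heparin nor receptor, and equal amounts of active FGF2 face the same conditions in either lot.

So we should see parallel competition curves, with the older lot shifted about fourfold to the right, or 0.6 log units, when plotted against total protein. Both start at the same signal and reach the same background, provided the dilution series extends high enough. The older lot will show about 25% relative potency, although the curves alone would not distinguish a quarter-active preparation from one with uniformly fourfold weaker affinity.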